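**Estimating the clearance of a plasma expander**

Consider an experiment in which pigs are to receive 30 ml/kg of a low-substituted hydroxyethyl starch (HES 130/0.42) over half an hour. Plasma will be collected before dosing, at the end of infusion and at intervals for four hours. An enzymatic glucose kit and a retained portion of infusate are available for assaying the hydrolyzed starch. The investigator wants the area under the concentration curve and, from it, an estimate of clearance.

Clearance is dose divided by the total area under the curve, so low concentration readings inflate it. In this kind of experiment, an enzymatic assay calibrated on infusate can fall roughly 20% short of a total-glucose assay as early as the end of infusion. The difference persists for four hours or more, putting the peak and all the later samples at risk.

The kit recognizes only unsubstituted glucose and therefore underreports starch that is more substituted than its calibrator. Early cleavage and removal of lightly substituted material probably explains the difference, although nonlinearity or interference in the total-glucose assay may contribute. The o-toluidine reaction counts substituted glucose too, and its better accuracy after dosing is inferred from that property. One workable procedure follows.

1. Boil 1 ml plasma with 0.5 ml of 35% KOH for 60 minutes.
2. Add 12 ml absolute ethanol, hold on ice for 60 minutes, and centrifuge for 60 minutes at 3000 rpm.
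3. Boil the pellet for 50 minutes in 5 ml of 2N HCl. Cool, neutralize with 5 ml of 2N NaOH, and filter.
4. In a fume hood, boil 0.5 ml hydrolysate for 20 minutes with 5 ml of 0.6 M o-toluidine in acetic acid. Cool and read at 405 nm.
5. Convert absorbance to concentration with infusate standards treated alike. Check the background with pre-dose plasma and the working range with cold plasma spikes processed immediately.
6. Integrate by the trapezoidal rule, add the extrapolated tail if the terminal slope is well defined, and divide the dose by the total area.

It is tempting to save work by treating the earliest post-infusion sample as unchanged infusate and scaling the two assays together there. That sample has already been exposed to up to half an hour of metabolism and cannot serve as an anchor. Calculate clearance from total-glucose measurements of every sample, the peak included.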